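Identical test conditions do not cancel unequal histories. Production yeast held longer in slow continuous culture can show poorer survival and yield after a shift to near-zero growth, although all the cultures had apparently reached steady state beforehand. The reason for this lasting effect is unknown.

Even minutes can count. Azide slows particles inside budding yeast much less if the cells first pass through a sugar-free wash, despite an equal dose in glucose medium. That protection is also unexplained, so the cases share a pattern without any known common mechanism.

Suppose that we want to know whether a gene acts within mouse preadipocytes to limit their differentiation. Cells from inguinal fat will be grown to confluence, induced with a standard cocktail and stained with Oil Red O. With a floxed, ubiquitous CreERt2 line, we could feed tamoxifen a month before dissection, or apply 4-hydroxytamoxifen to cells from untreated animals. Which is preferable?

The month before dissection is a pretreatment, like the yeast's wait or wash, and it differs between knockouts and controls. Altered insulin or inflammation might leave precursors readier to differentiate, making a systemic effect appear intrinsic.

That remains a suspicion in fat. In marrow, however, body-wide deletion can raise osteoclast formation when deletion after isolation does not, so carry-over may account for an entire culture phenotype. Choose the second route. Split each preparation between vehicle and 4-hydroxytamoxifen, trying 300 nM for 72 hours, and check viability and target loss before induction. Treat Cre-negative cells identically, and attribute to deletion only the change beyond theirs.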